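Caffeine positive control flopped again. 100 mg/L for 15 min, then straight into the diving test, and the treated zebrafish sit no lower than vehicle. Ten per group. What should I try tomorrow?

My first suspicion is that your vehicle fish are already on the bottom, leaving caffeine no room to act, since 100 mg/L for 15 minutes is a standard exposure. Check their bottom time tonight, minute by minute, then work through these.

1. If controls spend more than about 80% of the test in the bottom third, lower the baseline stress. Allow an hour in the test room, match all water to rack temperature, soften the lighting and net gently.

2. If controls explore normally, you may be missing the effect in the scoring. Everyone dives at first, so examine minutes three to six, along with latency to the top, freezing and erratic movement.

3. If the direction is right but the scatter is wide, ten fish is too few. Use 15 to 20 per group, balanced for sex.

4. If nothing shifts at all, make fresh solution and check the bottle, because caffeine citrate is only about half caffeine by weight.

Tomorrow, use test-naive fish and interleave vehicle, fresh caffeine and a few straight from the home tank. If only that last group explores, the dosing procedure is the stressor, so use a larger, screened vessel. Should caffeine still fail against a relaxed baseline, try freshly prepared alarm substance, in a separate tank to avoid carryover.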